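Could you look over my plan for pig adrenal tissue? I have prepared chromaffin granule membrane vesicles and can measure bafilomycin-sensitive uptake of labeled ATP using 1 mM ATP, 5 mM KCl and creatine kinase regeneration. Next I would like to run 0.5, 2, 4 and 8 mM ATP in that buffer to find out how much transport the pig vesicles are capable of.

Give each ATP concentration its own chloride series from 0 to 100 mM, sampling closely below 30 mM. Balance salts with acetate, subtract bafilomycin blanks and compare the peaks. In bovine vesicles, more ATP requires more chloride, so your fixed buffer could underestimate capacity. Try 10 to 20 mM first for 4 to 8 mM ATP, although pigs may differ.

Expect a steep fall beyond each peak that lost voltage cannot explain, and check this with oxonol V. Leave out sulfate, phosphate and phosphoenolpyruvate, which all inhibit uptake.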